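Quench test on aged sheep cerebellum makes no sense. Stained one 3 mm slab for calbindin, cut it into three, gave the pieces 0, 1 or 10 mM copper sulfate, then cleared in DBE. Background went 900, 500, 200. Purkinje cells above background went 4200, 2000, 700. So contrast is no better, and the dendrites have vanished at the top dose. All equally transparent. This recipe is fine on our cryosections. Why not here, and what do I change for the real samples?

The copper is quenching your label at least as much as the background, probably by acting on the bound dye. At 10 mM you kept 17% of the signal and 22% of the background, so contrast fell from 4.7 to 3.5 and the thin dendrites dropped below detection. For the real samples, apply it before any antibody, or leave it out if your untreated piece is clean enough. Don't count on washing to rescue the treated pieces.

I can't be sure why cryosections tolerate it. They get brief exposure, rinse quickly and usually stay aqueous, whereas a slab probably soaks longer and may carry copper into the solvents, where dyes also behave differently. Imaging a treated section before and after DBE would show whether clearing contributes.

If lipofuscin gets in the way, I'd try these in order:

- Move the copper before staining, after any peroxide bleach. Use 10 mM in 50 mM ammonium acetate at pH 5 for three hours in darkness, then wash in PBS twice for an hour and once overnight. The suppression should last through weeks of staining and clearing. This recipe is for human paraffin blocks and results vary between labs, so check it in sheep.
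- Use a far-red secondary and record an unstained channel, such as 488 nm excitation, to identify the granules. Mask cautiously, because Purkinje somata contain lipofuscin themselves.
- Bleach before staining, with bright white LEDs for one to three days at 4°C, so that the dye is never exposed.

Test any change on one spare slab beside an untreated piece, and judge it by distal dendrite visibility at matched depth and settings.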